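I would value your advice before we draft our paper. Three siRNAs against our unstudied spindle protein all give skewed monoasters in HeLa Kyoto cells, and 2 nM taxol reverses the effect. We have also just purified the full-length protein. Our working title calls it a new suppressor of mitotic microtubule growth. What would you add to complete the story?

Test whether the protein helps or hinders assembly before keeping that title. Cells lacking a protein that polymerises and stabilises microtubules can show your exact phenotype, including the reversal. Three siRNAs argue for specificity but cannot supply direction.

Start with regrowth. Give both control and depleted cells an hour on ice, return them to warm medium, and follow prometaphase spindle volume. Fix some before warming, since leftover polymer can mimic quicker assembly.

Next, combine 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, choosing a level where buffer and BSA give no assembly. Monitor 340 nm absorbance and look for filaments, as aggregates scatter too. Repeat with enough tubulin for spontaneous assembly to look for inhibition.

Finally, polymerise 12 µM tubulin for an hour with up to 5 µM protein and no taxol. Chill for 30 minutes, spin cold, and compare pellet/(pellet + supernatant) against buffer.

If regrowth slows while the protein builds and protects polymer, retitle the paper around promoting assembly. Nobody knows how often this reversal happens, and labs disagree, so check mitotic EB3 speeds before describing plus ends.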